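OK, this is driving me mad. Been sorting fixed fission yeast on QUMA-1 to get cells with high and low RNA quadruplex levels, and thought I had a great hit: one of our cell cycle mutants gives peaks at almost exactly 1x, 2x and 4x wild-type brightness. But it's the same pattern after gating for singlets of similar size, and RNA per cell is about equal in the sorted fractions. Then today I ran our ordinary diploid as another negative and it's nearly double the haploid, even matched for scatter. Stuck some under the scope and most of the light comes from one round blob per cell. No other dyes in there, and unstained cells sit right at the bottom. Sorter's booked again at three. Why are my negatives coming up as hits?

You're almost certainly sorting on DNA content. The 1x, 2x and 4x peaks look like genome doublings, the diploid has twice the DNA, and the blob is very likely the nucleus. QUMA-1's preference for RNA in human cells may not hold in small cells with guanine-poor RNA, where nuclear DNA can supply much of the signal, and matching scatter doesn't match ploidy. You'll need nuclease controls to confirm that in fission yeast. Nucleolar RNA is the runner-up, but fits poorly with equal RNA per cell.

Before three, I'd do this:

- Add DAPI to a spare aliquot and look at the blob. Overlap with chromatin points to DNA, whereas signal in the DAPI-poor part of the nucleus points to the nucleolus.
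- Split haploid and diploid cells into buffer only, RNase A (0.1 mg/mL) plus T1, and RNase-free DNase I (about 100 U/mL, with magnesium and calcium). Give them an hour at 37°C, wash and restain. If DNase collapses the difference and RNase doesn't, you have your answer.
- Digest the walls briefly with Zymolyase first, and check that DNase removes DAPI staining in a parallel aliquot. Otherwise, a negative result may just mean that the enzyme never got in.
- Run a DAPI or Hoechst co-stain with single-stain controls, and plot QUMA-1 against DNA on linear axes. I'd expect your peaks to fall along one diagonal. Keep a QUMA-1-only tube, as the dyes may compete.

Use today's slot for those controls and hold off collecting hits. The mutant is probably re-replicating or failing to divide its nucleus, and your earlier fractions need rechecking for ploidy too. Their brightness can't yet tell you anything about RNA quadruplex levels.

For the next sort, treat with DNase and titrate the dye down until haploid and diploid cells of similar size agree. Require the remaining signal to be RNase-sensitive and reduced by a competitor such as pyridostatin. If you need the DNA for identifying hits, skip DNase and sort within a narrow DNA gate, provided there is RNase-sensitive signal above the nuclear background. If there isn't, switch to imaging with the nucleus masked out, or to a fluorescent quadruplex reporter with a mutated control.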